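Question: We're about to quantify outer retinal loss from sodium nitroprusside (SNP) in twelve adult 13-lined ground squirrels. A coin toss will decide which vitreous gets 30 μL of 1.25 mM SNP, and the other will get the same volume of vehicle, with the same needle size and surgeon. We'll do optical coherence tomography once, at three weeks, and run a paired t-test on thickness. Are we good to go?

Best answer: The standard worry is injection trauma, which your matched vehicle injections already account for.

Look instead at the fact that every subject gets the drug. Pairing removes whatever the members of a pair have in common. That is useful for individual variation, but it removes any shared treatment effect just as thoroughly.

Your test will discard whatever thinning SNP causes in both retinas. You could get too small an estimate, or a nonsignificant result from badly affected squirrels, and one imaging session gives you no earlier thickness to check against.

So you aren't quite ready. SNP at 1.2–1.5 mM can damage the vehicle-injected eye in this species, sometimes severely. The finding comes from limited work and is unexplained, so don't try to adjust for it with a fixed factor.

Add a randomized group given vehicle in both eyes, balanced for age and season, while keeping enough treated animals to allow for nonresponders. Get baseline volumes of every eye and remeasure several registered spots at three weeks. Convert each to a loss, 1 − final thickness/baseline thickness, and test SNP eyes against control animals, with squirrels as your sample size. Make fellow-eye loss a second endpoint against those controls, and have a masked grader count the affected eyes.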